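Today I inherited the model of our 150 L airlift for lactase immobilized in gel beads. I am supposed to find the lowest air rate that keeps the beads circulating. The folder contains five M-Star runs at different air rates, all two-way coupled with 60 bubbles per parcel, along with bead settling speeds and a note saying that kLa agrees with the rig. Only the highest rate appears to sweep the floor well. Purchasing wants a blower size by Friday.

Suspension depends on liquid velocity, and the note only vouches for kLa. That can stay nearly unchanged when circulation halves, since slow liquid hangs on to its bubbles. So I need to know how hard these parcels push.

The multiplier is N^n, with n the third-law coupling exponent. If the files use M-Star's usual 0.5, my 60 bubbles push like eight, and I am missing roughly half the speed. I would end up buying too large a blower.

Could I just use parcels of ten? That would run slower and should still lose about a third. I will set n = 1 first, which ought to restore individual-bubble velocities in a rig this small. Instability is mainly an industrial-scale worry, but I will still inspect the surface and look for gas fractions over one.

At one air rate I will also run N = 1 and compare averaged velocity, holdup and kLa separately, then check circulation and holdup on the rig. After that I can repeat the sweep, reassess the floor flow and compare upflow with bead settling speeds to size the blower.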